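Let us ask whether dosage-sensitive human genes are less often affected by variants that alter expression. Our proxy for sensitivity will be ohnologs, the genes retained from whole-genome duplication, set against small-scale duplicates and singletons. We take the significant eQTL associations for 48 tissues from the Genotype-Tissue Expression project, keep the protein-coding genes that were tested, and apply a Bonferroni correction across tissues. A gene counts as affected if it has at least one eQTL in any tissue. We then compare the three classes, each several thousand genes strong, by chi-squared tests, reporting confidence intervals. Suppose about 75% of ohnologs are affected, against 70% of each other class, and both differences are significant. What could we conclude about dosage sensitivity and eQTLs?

The score records whether a gene crosses a significance threshold at least once in up to 48 attempts. A gene with a weak eQTL in one tissue therefore counts the same as a gene whose expression is strongly altered throughout the body, although the consequences for dosage are very different.

This pooling can reverse a comparison. As an illustration, suppose 75% of ohnologs have eQTLs, each in about five tissues, while 70% of other genes have them, each in about eight. In an average tissue, roughly 8% of ohnologs and 12% of other genes would be affected. Ohnologs would lead in the pooled score while being depleted by a third within tissues. With these totals, their eQTLs need only be about 7% narrower in tissue range to erase the excess. That is quite plausible, because selection on dosage should remove broadly acting variants more readily than those confined to a tissue where dosage matters little.

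The score also responds to opportunity for detection. If dosage sensitivity had no influence at all, a class expressed more strongly, or tested in more tissues, would still collect more hits. Small-scale duplicates include many narrowly expressed or poorly mappable genes, so this could readily supply five percentage points. Keeping only tested genes does not equalise the number of tests, and Bonferroni correction does not equalise power.

The supported conclusion is only that ohnologs are slightly more likely to have a detected eQTL somewhere. It does not follow that dosage-sensitive genes tolerate more expression variation, or that constraint is absent. They may well be affected less often within individual tissues. Settling that requires comparing the classes tissue by tissue among tested genes matched for expression, and then comparing effect sizes and the fraction of expressed tissues in which each eQTL acts.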